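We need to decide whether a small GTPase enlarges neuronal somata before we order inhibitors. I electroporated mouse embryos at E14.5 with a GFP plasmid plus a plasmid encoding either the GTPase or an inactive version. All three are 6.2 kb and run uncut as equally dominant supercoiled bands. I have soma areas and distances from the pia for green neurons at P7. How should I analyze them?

Average the green cells' soma areas within each animal, then compare the groups with animals as replicates, accounting for litter. GFP becomes a biased proxy when plasmids differ in size or supercoiling. The slower one then favors later-born, superficial neurons, while the faster apparently penetrates farther and also labels earlier-born, deeper ones. Your plasmids share both length and supercoiling, so that cause is absent. Use GFP as the usual marker of co-expression, include cells at all depths, and base your order on the estimated difference and its confidence interval.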